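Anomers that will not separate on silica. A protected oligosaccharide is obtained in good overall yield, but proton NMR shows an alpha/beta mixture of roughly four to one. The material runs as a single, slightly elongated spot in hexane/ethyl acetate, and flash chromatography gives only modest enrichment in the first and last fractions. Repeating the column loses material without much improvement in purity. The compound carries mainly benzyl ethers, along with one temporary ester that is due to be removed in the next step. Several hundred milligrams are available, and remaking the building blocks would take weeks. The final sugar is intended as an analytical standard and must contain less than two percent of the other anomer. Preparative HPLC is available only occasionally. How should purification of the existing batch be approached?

Stop running columns on this compound and remove the ester first. A free hydroxyl often makes anomers separable, and you need that step anyway. Try 10 to 20 mg, keeping your enriched fractions apart.

Screen the alcohol by TLC in toluene/ethyl acetate, toluene/acetone and dichloromethane/ether, developing each plate two or three times. Toluene often resolves benzylated sugars that hexane won't. If the spots split, use fine silica at 100:1 or more, with an Rf near 0.2 and a shallow gradient. Recycle only the mixed fractions.

If they still overlap, try these in order:

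- Put a benzoate or 4-nitrobenzoate on the free hydroxyl, which changes the separation and may allow crystallization.
- Save your HPLC slot for the mixed fractions, developing the method analytically on silica or a phenyl phase first. The benzyls make UV detection easy.
- Separate after full deprotection on porous graphitic carbon or HILIC, though a free reducing end will complicate the peaks.

Pool by analytical HPLC, since routine proton NMR is marginal at 2%, and aim below 1%. Keep some minor anomer to prove that your final assay resolves it. This all assumes a fixed glycosidic linkage: if the mixture is at a reducing end you will later free, it will equilibrate in water regardless.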